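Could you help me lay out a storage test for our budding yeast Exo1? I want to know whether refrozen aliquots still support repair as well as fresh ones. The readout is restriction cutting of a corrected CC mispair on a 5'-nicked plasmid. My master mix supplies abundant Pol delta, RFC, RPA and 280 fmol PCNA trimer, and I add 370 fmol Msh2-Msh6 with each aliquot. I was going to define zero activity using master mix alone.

Define zero with master mix plus Msh2-Msh6, since that is what a dead aliquot would resemble. Master mix alone lets Pol delta restore the site by strand displacement. Your Msh2-Msh6 to PCNA trimer ratio is about 1.3, enough to nearly abolish that reaction through PCNA interaction, with no need for mispair binding. Your proposed zero could therefore make working Exo1 look inactive.

Run master mix alone, master mix with Msh2-Msh6, and master mix with Exo1, alongside complete reactions for every aliquot. Expect yield to plunge with Msh2-Msh6 and recover when active Exo1 is also present. Start near 1 fmol Exo1 per 10 µL and dilute to find a responsive range.

Score mature product separately from total cutting. The polymerase-only product has one slow fragment carrying a flap, whereas mature repair gives two normal fragments.

Calculate retained activity as (refrozen − baseline)/(fresh − baseline), using mature product and the Msh2-Msh6 tube without Exo1 as baseline. Finally, verify the suppression in your mix by adding surplus PCNA to a duplicate baseline tube, which should bring product back.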